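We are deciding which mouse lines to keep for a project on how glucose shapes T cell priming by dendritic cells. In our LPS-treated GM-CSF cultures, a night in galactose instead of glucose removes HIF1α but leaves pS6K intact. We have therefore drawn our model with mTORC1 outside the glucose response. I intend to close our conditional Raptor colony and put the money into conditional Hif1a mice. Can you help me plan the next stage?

Keep the Raptor colony until you have measured mTORC1 in low glucose with no substitute sugar. Your model excludes it on the basis of a condition that hides its response. Galactose-fed dendritic cells make enough ATP by respiration that AMPK does not restrain mTORC1. They lose HIF1α anyway, because that protein needs both mTORC1 and a second, unresolved input from glucose.

Start with wild-type cultures. After 8 hours of LPS in ordinary medium, wash and distribute them among 10, 2, 1 and 0 mM glucose, using dialysed serum. Run 10 mM galactose and a 20 nM rapamycin control alongside. Harvest around 20 hours later for viability, pACC, pS6K, pS6 and HIF1α.

If healthy cells gain pACC and lose pS6K as glucose declines, redraw the model with two routes to HIF1α, one through mTORC1 and one bypassing it. Both mouse lines then remain relevant. Carry low glucose and galactose into the priming assays as distinct pretreatments, which helps separate energy stress from other glucose requirements. Choose the low concentration from your own titration, because the existing evidence is qualitative.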